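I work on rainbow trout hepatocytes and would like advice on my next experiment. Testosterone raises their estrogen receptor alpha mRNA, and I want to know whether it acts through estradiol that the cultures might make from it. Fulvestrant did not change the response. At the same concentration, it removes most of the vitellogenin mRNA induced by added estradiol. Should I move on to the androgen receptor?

First establish that fulvestrant can block your transcript. It may saturate at far less estradiol than vitellogenin does, so residual signaling could keep it fully induced. Measure both mRNAs across an estradiol series, diluting until yours returns to baseline. Pick a dose that fully induces it and covers plausible local production, then raise fulvestrant, within nontoxic limits, until that induction nearly vanishes. Retest testosterone at this concentration, with the estradiol controls alongside. An intact response then supports estrogen receptor independence. If estradiol still induces your transcript, report the question as unresolved.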